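Two bands on a gel are enough to get a Listeria isolate filed as serotype 1/2b. Yet certain strains of other serotypes, having lost or acquired marker genes, produce that very pair. Repeating the PCR only repeats the mistake, whereas antisera or genome comparisons reveal it. Any identification key can fail on types that its makers never saw.

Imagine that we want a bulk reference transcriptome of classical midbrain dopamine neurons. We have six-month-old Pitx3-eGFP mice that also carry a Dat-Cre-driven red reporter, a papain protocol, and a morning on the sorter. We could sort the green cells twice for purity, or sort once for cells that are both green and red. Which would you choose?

Notice that the first option asks the same question twice. Repetition removes accidents, but keeps everything that truly shares the identifying trait. Green fluorescence is our pair of bands, the second sort is our repeated PCR, and the red reporter, which follows the dopamine transporter gene, is our antiserum. A perfectly green pool could still understate dopamine transcripts and overstate glutamate and GABA markers.

That is because Pitx3-eGFP also labels Dat-low neurons, about half of which are not dopaminergic. And unlike typing an isolate, our procedure changes the mixture: these cells can go from roughly a tenth in tissue to more than half after sorting. So take both colours, and report that Dat-low dopamine subtypes are left out. Then profile an aliquot cell by cell, and compare it with reporter, TH and Dat counts in sections from mice of the same age.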